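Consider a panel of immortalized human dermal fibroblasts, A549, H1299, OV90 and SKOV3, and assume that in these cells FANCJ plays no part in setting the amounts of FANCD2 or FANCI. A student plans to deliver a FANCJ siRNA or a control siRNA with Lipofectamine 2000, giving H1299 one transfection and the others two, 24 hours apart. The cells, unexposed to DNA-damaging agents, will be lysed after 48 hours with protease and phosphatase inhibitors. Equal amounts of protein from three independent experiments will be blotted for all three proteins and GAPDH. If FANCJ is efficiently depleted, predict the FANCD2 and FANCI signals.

The FANCD2 and FANCI signals should be essentially the same after FANCJ siRNA as after control siRNA in all five cell lines. The FANCJ band will be faint or absent, GAPDH will be even, and the normalised FANCD2 and FANCI ratios of knockdown to control will lie near 1, with ordinary blotting scatter across the three experiments.

This follows from the premise. If FANCJ does not set the amount of either protein, removing it leaves their production and turnover as they were. Baseline band strengths may differ between lines, so each knockdown is compared with its own control. The single transfection of H1299 makes no difference to the prediction, because depletion is efficient and its control receives the same treatment.

One might wonder whether the siRNA could lower these proteins by silencing partly matching transcripts. Such silencing is common, but it usually represses a small fraction of expressed genes, mostly modestly. To change these blots, this particular sequence would have to act strongly on FANCD2, FANCI or something that controls their abundance. Nothing here suggests that it does, and the shared FANC name reflects a common disease and repair pathway, with no implication of similar sequence. An off-target effect is therefore too unlikely to alter the prediction. Any general stress from Lipofectamine is shared by the control cells.

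Because no DNA-damaging agent is used, both proteins should appear mainly in their unmodified forms. A gel that resolves them well may also show a weaker, slightly slower monoubiquitinated band, particularly for FANCD2, since some modification occurs during normal S phase. Both forms count towards the total.

The expected blot thus shows loss of FANCJ with FANCD2 and FANCI levels preserved throughout the panel.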